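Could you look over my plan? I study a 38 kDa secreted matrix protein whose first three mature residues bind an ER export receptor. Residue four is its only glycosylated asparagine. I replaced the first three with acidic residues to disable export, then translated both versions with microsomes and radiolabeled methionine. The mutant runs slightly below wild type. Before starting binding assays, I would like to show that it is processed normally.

First find out whether the mutant still gets its glycan. Acidic residues there can prevent glycosylation despite normal cleavage and an intact sequon, removing 2–3 kDa. Wild type can be glycosylated even beside its working receptor motif.

Change the acceptor asparagine to glutamine in both constructs, and compare all four proteinase K-protected products on a long gel. If your mutant aligns with both glutamine versions below wild type, it is cleaved but unglycosylated. Endo H should then shift only wild type. Outcomes vary among mutants and labs, so let these controls decide.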